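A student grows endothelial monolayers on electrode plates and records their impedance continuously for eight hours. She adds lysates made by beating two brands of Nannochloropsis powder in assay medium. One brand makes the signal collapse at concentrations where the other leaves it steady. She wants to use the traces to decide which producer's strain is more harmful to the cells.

Impedance falls when cells loosen or die, whichever ingredient harms them.

1. Why might the strains be blameless? Drying leaves cultivation residues, possibly salts, which can produce large differences between brands.

2. What should she change? Before lysis, she should gently wash each powder twice in isotonic medium at 10% w/v, pelleting at low speed, then repeat the recordings.

3. What would implicate removable material? At equal powder-equivalent doses, the saved washes would damage monolayers, while washed lysates would be milder than unwashed ones yet retain their protein and pigment.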